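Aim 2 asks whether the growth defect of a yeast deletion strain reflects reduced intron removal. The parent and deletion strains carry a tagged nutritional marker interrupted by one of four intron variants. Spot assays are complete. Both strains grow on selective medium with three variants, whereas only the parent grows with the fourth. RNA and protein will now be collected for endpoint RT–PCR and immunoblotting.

The primary construct will be chosen separately for each assay. Because growth requires less product than band detection does, the fourth variant may yield almost no visible spliced product in either strain.

All variants will therefore be assayed in both backgrounds. The molecular comparison will use an intermediate variant with parental signal well above background and a clear reduction in the deletion strain. Growth of both strains will not disqualify it. The fourth variant will remain the growth reporter, and will also serve for gels only if its parental signal is clear. Every variant will be reported, and the chosen comparison will be repeated in fresh cultures.

Spliced RNA will be quantified with an exon-junction primer validated on intron-containing and intronless plasmids. After confirming near-perfect amplification efficiency, we will calculate 2^(Ct reference − Ct spliced) against a second transcript from the reporter plasmid.

Each gel will include the most efficient variant. If that control works but both test lanes lack product, we will record the comparison as below detection and move to a stronger variant.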